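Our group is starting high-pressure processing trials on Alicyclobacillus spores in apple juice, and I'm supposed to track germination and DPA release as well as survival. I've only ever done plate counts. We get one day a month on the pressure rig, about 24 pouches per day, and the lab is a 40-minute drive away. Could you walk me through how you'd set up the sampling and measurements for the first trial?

I'd use plate counts with and without heating for survival and germination, and terbium fluorescence for DPA release. Keep the first trial to one spore batch and one clear juice.

Try 200 and 600 MPa for 5 and 15 minutes at one temperature, around 50°C if the rig allows, since cold pressure does little to these spores. Three separate runs per condition, with one pouch each, uses 12 pouches. Use six more for the shortest possible hold at each pressure, three for untreated travel controls, and three for 15 minutes at 50°C without pressure. Confirm that 18 cycles fit the day, and drop the 5 minute holds if not. Randomise the order and log temperatures, because compression adds about 3°C per 100 MPa.

Inoculate washed, phase-bright spores at about 10 million per ml, seal 10 ml per pouch without air, double bag and carry them cold. After treatment, ice each pouch immediately. Germinated spores can keep leaking DPA during the drive, so pass 2 ml through a 0.2 µm filter on site at a fixed time, say ten minutes, and chill the filtrate, freezing it at the lab.

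Plate the remainder that day, both directly and after 80°C for ten minutes, on BAT or YSG agar at 45°C for three to five days. The unheated count gives survivors, the heated count gives spores still dormant, and the difference estimates germinated survivors. Give the controls the same treatment, since heat activation can raise counts, and check for darkening under phase contrast.

For DPA, dilute filtrates tenfold in acetate buffer at pH 5.6 with 100 µM terbium chloride, exciting near 275 nm and reading at 545 nm. Prepare standards in equally diluted juice, which suppresses the signal. Express release as a percentage of an autoclaved untreated sample, subtracting the untreated filtrate from both. Rehearse this beforehand, and if the signal is weak, use more spores or HPLC.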